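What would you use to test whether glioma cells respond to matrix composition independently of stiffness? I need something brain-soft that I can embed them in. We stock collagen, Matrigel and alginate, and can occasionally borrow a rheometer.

I'd use interpenetrating gels of alginate with collagen or Matrigel. Cells can't bind unmodified alginate, so you can vary the protein while tuning stiffness with calcium.

Start with final concentrations of 5 mg/mL alginate plus either 1.5 mg/mL neutralised collagen, 4 mg/mL Matrigel or a blend, with alginate alone as a nonadhesive control. Keep everything on ice, add about a million cells per mL, and mix rapidly with calcium sulfate slurry between coupled syringes. Cast immediately and allow 45 to 60 minutes at 37 °C before adding medium.

Use your rheometer session to titrate calcium, roughly 2 to 15 mM, for each formulation, aiming for matching storage moduli around 300 Pa. Measure at 37 °C, 1 Hz and 0.5 to 1% strain, including gels soaked overnight in medium. Record stress relaxation too, since cells also sense that. Avoid PBS washes, which strip calcium.

Ideally, run each composition at a second stiffness near 1 kPa to separate the two effects. The main catch is that alginate's small pores restrict invasion. If that's your readout, embed spheroids in a fixed final collagen concentration with graded Matrigel, using collagen-only gels spanning the same stiffnesses as controls. Don't just mix equally stiff collagen and Matrigel by volume. At half Matrigel or more, blends can be softer than either alone, because both networks are diluted and the fibrils connect poorly. This may vary with your stocks, and adding Matrigel at fixed collagen may stiffen the gel instead, so measure every blend in triplicate using one Matrigel lot. If brain relevance matters most, crosslinked hyaluronan with defined adhesion peptides is worth buying.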